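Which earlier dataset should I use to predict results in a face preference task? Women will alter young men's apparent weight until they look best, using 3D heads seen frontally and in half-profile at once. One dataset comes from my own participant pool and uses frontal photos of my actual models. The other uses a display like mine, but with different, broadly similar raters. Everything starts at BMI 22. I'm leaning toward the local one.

Use the one with the matching display. Switching between similar rater groups tends to move the preferred weight by only a tenth or two of a BMI unit. Switching from frontal photos to two-view 3D raises it by roughly one and a half, enough to cancel the slimming seen with photos, even for identical men. If you must work from photos, add about 1.4. That estimate hasn't been widely checked, so verify it by giving some raters both formats in randomized blocks and averaging their 3D-minus-photo differences.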